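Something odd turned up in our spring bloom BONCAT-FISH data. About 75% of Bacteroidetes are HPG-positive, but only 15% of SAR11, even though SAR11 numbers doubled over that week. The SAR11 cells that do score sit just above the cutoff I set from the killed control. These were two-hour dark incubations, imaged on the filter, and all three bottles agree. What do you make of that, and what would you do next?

My best bet is that you're undercounting active SAR11 because they sit at your detection limit. They have a small fraction of the protein of a bloom Bacteroidetes cell, so even healthy growth yields little label in two hours. Positives huddled just above the cutoff suggest you're seeing the upper tail of a dim population. Agreement between bottles shows that this is reproducible, but a detection bias would be too. Doubling in a week also needs only about 1% net new biomass in two hours, although grazing and lysis mean true growth was probably faster.

Start with the images you have. Plot background-subtracted intensities for SAR11 alone, in live and killed samples. If the whole live distribution is shifted upwards, many cells are weakly labelled, whereas an unshifted peak with a separate tail suggests an active minority. Check that your cutoff came from SAR11 cells, since one based on larger cells will be too strict, and see how much the 15% moves when you nudge it.

Next, improve detection on spare filter sections. Use fresh ascorbate and picolyl azide, which chelates copper and picks up faint cells that standard azide misses. If you embed in agarose, do so after the click, because embedding first raises background. To escape the membrane's own background, dry the hybridised section face down on a slide thinly coated with 3% gelatine, peel it off and image the cells on the glass. Treat the killed control alike and reset the cutoff. Check for loss of SAR11 cells or signal, and include a probed section without click dye to exclude FISH bleed-through.

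The other possibility is weak HPG uptake, because methionine and other amino acids released by the bloom compete with it. Darkness could contribute, but I'd expect less from that over two hours. On fresh water, I'd compare two, four and eight hours at your current concentration and ten times that, with matched controls and one set in the light. A fraction that climbs with time or dose points to limited labelling. If it plateaus low while the positives brighten, a less active subpopulation becomes plausible, and the increase in numbers could partly reflect a change of water mass. Leucine microautoradiography with FISH would be the independent check.

For now, report 15% as detectably labelled, alongside the intensity distributions, and avoid concluding that the rest were dormant.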